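Dear colleague, how much does a failed mutant prove?

Replacing all the aromatic residues in the protein TDP43's floppy segments stops droplet formation and impairs RNA splicing. Yet droplets are largely dispensable: two of the replaced residues support splicing separately, and a narrower change spares it.

Replacing one cysteine in the bacterially made enzyme AMPK can make it seem indifferent to drugs. The mutant works, but lacks a self-added phosphate that steadies the drug pocket, possibly because cysteine oxidation drives that addition.

Each edit takes away more than its designer intended. Now consider your plan.

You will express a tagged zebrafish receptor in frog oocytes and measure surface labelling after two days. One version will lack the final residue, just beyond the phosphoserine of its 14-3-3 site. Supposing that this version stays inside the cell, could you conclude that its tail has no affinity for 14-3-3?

Your residue may also have two jobs, and a double loss gets booked as one. Binding corresponds to the droplets, and phosphorylation to the overlooked casualty, so I suspect that you would exaggerate the affinity loss.

In a channel tail, this apparent knockout weakens phosphopeptide binding only about 3- to 23-fold, leaving it tighter than a functional relative, while also impairing phosphorylation. Provisionally expect 3 to 25 times your parent's Kd, and titrate both synthetic phosphopeptides up to 100 µM protein. Then measure the phosphorylated fraction in oocytes separately, on phosphate-affinity gels.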